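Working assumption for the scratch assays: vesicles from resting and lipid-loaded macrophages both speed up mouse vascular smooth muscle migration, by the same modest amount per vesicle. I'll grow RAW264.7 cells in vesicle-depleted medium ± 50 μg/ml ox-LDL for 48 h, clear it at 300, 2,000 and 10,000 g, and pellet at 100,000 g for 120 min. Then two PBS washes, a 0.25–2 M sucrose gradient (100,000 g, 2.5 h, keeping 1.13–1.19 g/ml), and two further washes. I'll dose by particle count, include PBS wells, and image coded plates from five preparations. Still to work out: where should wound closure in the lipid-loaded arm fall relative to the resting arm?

Let's start with what else could reach the wells in just one arm. Ox-LDL can affect smooth muscle migration directly, and it could also inflate our particle count, so we should follow it through the purification.

LDL floats at roughly 1.02–1.06 g/ml. Oxidation makes it somewhat denser, but it generally remains lighter than our 1.13–1.19 g/ml window. Free particles pellet poorly, so most leave with the supernatant and the first two washes. Aggregates can pellet, but we remove the large ones at 10,000 g, and the smaller ones remain buoyant in sucrose. Then we wash twice more. A little could stay attached to vesicles, but to separate the arms it would have to deliver an active dose or make up a sizeable share of the counted particles. Both are unlikely after this sequence, and an ApoB blot would be an easy confirmation.

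Lipid loading might also change how many vesicles the macrophages release, but dosing by particle count takes that out of the comparison.

So, on our working assumption, we should see about the same closure in the lipid-loaded and resting arms, with both modestly ahead of the PBS wells.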